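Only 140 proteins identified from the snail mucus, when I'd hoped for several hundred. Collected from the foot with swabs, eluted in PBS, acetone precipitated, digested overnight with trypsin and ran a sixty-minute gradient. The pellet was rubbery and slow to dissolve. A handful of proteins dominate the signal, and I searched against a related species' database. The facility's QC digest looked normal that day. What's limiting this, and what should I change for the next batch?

My best bet is poor solubilisation. Acetone turns mucus into a rubbery mass that traps protein and keeps trypsin out. The database mismatch and dominant proteins probably cost you more identifications, while the normal QC makes the instrument unlikely.

Check the existing data first. Plenty of good but unassigned spectra points to the database, so search against a translated transcriptome from your species, ideally foot tissue, or try de novo sequencing. A weak chromatogram or many missed cleavages points to preparation.

Next time, skip the acetone. Elute into 5% SDS with 50 mM TEAB, add 20 mM DTT, heat at 95°C for ten minutes and sonicate until it's no longer stringy. Alkylate with 40 mM iodoacetamide for thirty minutes in the dark, spin hard, and put about 50 µg through an S-Trap, digesting overnight with trypsin/Lys-C at 1:25. SP3 also works, though viscous samples can clump the beads. Measure peptide yield before injecting, and include a blank swab.

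Try this on one pooled sample beside your old method before committing the batch. If a few proteins still dominate, use a two-hour gradient or six to eight high-pH fractions. If expected proteins are still missing, your swabs may be retaining them, which you can check by processing directly collected mucus with and without a swab. Mucus is naturally dominated by a few heavily glycosylated proteins, so 140 is a respectable start.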